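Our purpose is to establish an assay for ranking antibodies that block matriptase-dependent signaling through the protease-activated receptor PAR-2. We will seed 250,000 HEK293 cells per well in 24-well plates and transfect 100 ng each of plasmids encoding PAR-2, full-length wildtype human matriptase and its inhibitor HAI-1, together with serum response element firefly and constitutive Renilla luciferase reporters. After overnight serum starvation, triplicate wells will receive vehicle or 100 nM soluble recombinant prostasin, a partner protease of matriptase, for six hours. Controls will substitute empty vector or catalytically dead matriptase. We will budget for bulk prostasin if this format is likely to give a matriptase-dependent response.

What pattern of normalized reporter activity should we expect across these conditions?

Firefly divided by Renilla reports serum response element activity accumulated over hours. For that to reflect matriptase, added prostasin must increase matriptase activity, which must then cleave PAR-2. Could prostasin bypass the middle step? It is a poor direct activator of PAR-2, whereas matriptase is a very efficient one, and HEK293 cells have little matriptase of their own. Any bypass, including a contaminating protease, would also show in the empty vector and catalytically dead wells.

Could HAI-1 simply soak up the prostasin? It inhibits both enzymes, so the amounts matter. Assuming half a millilitre per well, 100 nM is 50 picomoles, or about 120 million molecules per seeded cell. Even several million HAI-1 molecules per cell would neutralize only a few percent. HAI-1 will also capture newly activated matriptase, but matriptase shares a membrane with PAR-2, cleavage is irreversible, and transcription amplifies the signal, so brief activity should register.

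The assumption I am least sure of is that there will be room for a rise. Wildtype matriptase can autoactivate, so might it saturate or desensitize the pathway overnight? Without its inhibitor I would worry. Here, equal plasmid masses should give broadly comparable gene doses, and HAI-1 both supports matriptase trafficking and restrains its spontaneous activity. Starvation lowers the serum-driven background as well. That points to some basal signaling, with receptor still available when a large prostasin excess tips the balance.

Is the timing adequate? Cleavage and downstream kinase signaling take minutes, and luciferase accumulates over a few hours, so six hours fits.

I therefore expect low activity with empty vector or dead matriptase, changing little with prostasin. Wildtype matriptase with vehicle should sit at or moderately above that baseline, and wildtype plus prostasin should be clearly highest. I am reasonably confident of that order, though less so of the fold change. The format is likely to give a matriptase-dependent response, and I would proceed and budget for the prostasin.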